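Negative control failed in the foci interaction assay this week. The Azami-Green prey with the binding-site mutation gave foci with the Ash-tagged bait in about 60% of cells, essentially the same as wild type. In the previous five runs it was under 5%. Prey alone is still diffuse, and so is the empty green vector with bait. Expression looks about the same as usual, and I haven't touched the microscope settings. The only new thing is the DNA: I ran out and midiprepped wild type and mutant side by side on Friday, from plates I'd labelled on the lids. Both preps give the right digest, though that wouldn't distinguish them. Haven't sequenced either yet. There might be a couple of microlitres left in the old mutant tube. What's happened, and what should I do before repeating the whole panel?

Most likely your new mutant prep is really wild type, through swapped lids or picking from the same plate twice. The DNA is the only change, and your other controls argue against aggregation or nonspecific recruitment. A straight swap would have made the wild type negative, so if that still gave its usual foci, suspect wild type in both tubes. A mixed mutant prep is the next possibility.

Sequence both new preps before repeating anything. Whole-plasmid sequencing is ideal, but Sanger across the mutation will do. Inspect the reads or trace at that position, because a consensus can hide a mixture.

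Rescue the old mutant today by spinning the tube down and transforming 0.5 to 1 µL. If it looks dry, rinse it with 5 µL of water. Prep from a single colony, sequence it and make a glycerol stock, labelling plates on the base this time. If nothing grows, go back to an earlier miniprep or redo the mutagenesis.

Then run a small test with bait plus wild type, the suspect mutant and the verified mutant. Once the verified one is back under 5%, repeat the panel. If the suspect prep turns out to be pure, correct mutant, check the bait's identity and compare cells of matched brightness, since high expression can let a weakened binder form foci.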